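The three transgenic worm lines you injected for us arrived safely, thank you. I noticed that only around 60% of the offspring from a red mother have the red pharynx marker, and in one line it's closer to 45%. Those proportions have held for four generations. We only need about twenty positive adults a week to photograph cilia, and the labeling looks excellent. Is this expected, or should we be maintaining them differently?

Yes, this is expected, and there's no need to change anything. Standard injections produce extrachromosomal arrays, which are lost at some cell divisions, so only a fraction of the offspring inherit them. Each line has its own transmission rate, and 45 to 60% holding over four generations is perfectly good.

For twenty adults a week, a simple routine is enough:

- Move five or so red L4s per line to a fresh plate every three to four days at 20°C. Pick rather than chunk, since worms without the array can gradually take over.
- Pick about thirty red L4s the day before imaging, so you have age-matched young adults with some to spare.
- Freeze all three lines if you haven't yet, using freshly starved plates with plenty of red L1s, and test-thaw a vial of each.

An occasional red animal may lack label in a particular neuron because the array was lost in that cell's lineage, so just choose another. Photograph a few animals from each line to confirm that the cilia look alike, then use your favorite for routine work. Integration or a single-copy insertion would only be worth the effort if you later need uniform expression, for example to compare fluorescence intensity between genotypes.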